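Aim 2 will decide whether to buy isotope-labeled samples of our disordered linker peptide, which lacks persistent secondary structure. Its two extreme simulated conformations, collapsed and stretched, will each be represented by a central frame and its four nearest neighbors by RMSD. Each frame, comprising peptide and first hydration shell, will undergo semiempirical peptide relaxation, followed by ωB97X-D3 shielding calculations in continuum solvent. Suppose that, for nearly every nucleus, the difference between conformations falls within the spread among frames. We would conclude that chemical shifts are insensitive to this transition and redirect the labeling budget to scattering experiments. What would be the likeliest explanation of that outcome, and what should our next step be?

Overlap could mean that the two states have the same shifts, or that the calculation scatters too widely to reveal their difference. The first is plausible, since shifts mainly report local structure and a disordered chain can compact with little change in backbone torsions. Any real differences would probably be tenths of a ppm for carbon and less for protons, but those are readily measurable.

The scatter among frames should be much larger, although findings are mixed on whether explicit hydration masks the differences between conformations. Neighbors by peptide RMSD can have quite different water positions, hydrogen bonds and side chain orientations, which can move instantaneous nitrogen shieldings by several ppm and amide proton shieldings by around one. Relaxing the peptide removes some bond length noise, but leaves each frame in its own accidental water cage. The continuum does not average that cage away. Systematic error in the functional matters less, because much of it cancels between conformations.

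A spectrometer averages these fast fluctuations, so the spread among frames does not set its resolution. The relevant comparison is between ensemble means, judged against their uncertainty and experimental precision. With five frames, the standard error of the difference is about 0.6 times the frame standard deviation even if the frames are independent, and nearest neighbors may not be. They also sample only one small corner of each disordered state.

The likeliest explanation, with fairly high confidence, is therefore unaveraged hydration and local geometry noise, which would produce this outcome whether or not useful shift differences exist. The budget should stay uncommitted while shifts are averaged over hundreds or thousands of independent frames per state, using a fast empirical predictor with block-averaged uncertainties. Since predictors can also miss small effects, check unlabeled peptide by proton or natural abundance NMR under conditions expected to change its compaction. Buy labels if resolvable differences emerge, and favor scattering if both comparisons remain flat.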